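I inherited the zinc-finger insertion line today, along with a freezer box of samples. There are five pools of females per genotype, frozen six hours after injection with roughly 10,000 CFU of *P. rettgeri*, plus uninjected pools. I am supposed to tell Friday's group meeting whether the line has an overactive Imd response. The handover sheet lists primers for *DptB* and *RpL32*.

What would a normal *DptB* value tell me? Very little, since at this dose and time Diptericins can overlook a missing repressor altogether. Saturation might explain that, but it hasn't been proven. I'll order *Attacin D* primers and base my answer on those, because *AttD* is Imd-specific here and can go higher than in infected controls.

I'll normalize to *RpL32*, calibrate to infected wild type, and plot 2^(−ΔΔCt) for every group, including the uninjected ones.

My protein might act in the nucleus, so *Defensin* deserves some wells. With this bacterium it draws on Toll too, and can miss a repressor that only touches Relish-only transcription. High *AttD* with unchanged *Defensin* would hint at that mechanism, while both being high would fit a general brake. I couldn't reuse that logic with *Listeria*, where *Defensin* needs only Imd.

Not every lab sees this pattern, so I'll infect *pirk* mutants to check that *AttD* overshoots in our hands. Until then, a negative stays provisional. A positive needs confirming over a deficiency.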